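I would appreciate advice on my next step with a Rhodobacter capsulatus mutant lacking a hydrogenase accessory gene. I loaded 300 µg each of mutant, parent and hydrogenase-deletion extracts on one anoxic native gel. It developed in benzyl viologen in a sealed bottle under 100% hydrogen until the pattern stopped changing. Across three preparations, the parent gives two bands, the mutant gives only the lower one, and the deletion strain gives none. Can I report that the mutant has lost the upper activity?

Yes, you can. A missing band can mislead when gels develop in the few percent hydrogen of an anaerobic chamber, because some complexes barely stain with so little substrate. Your gel developed to completion under pure hydrogen, so that explanation does not apply, and the staining needs no change.

Report that the upper activity is undetectable in the mutant, showing the parent and deletion lanes alongside it. Then proceed as usual by slicing the parent and mutant lanes for mass spectrometry, to learn whether the complex has come apart or remains assembled but inactive.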